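# Assembling HIV-2 capsid protein: start with glutamate at pH 7.0

When you assemble a purified capsid protein using a related virus's recipe, the salt and pH may not transfer. With inositol hexakisphosphate (IP6), wild-type HIV-2 capsid protein (CA) from the GL-AN isolate starts assembling within seconds to minutes in about 1 M sodium or potassium glutamate, but assembles little or not at all in NaCl. Borrowing an NaCl-based HIV-1 recipe can therefore make good protein look inactive. In glutamate with IP6, HIV-2 CA forms mostly spheres below pH 7, and mostly cones and tubes at pH 7–8.

Glutamate helps because assembly depends on the anion. HIV-2 CA can assemble in NaCl at 3 M or more, but not reliably. Dialyzing GL-AN CA at 4 °C into 3 M NaCl gives no detectable assembly, even with IP6. The anion is a likely but not established reason for that particular failure, since temperature, buffer and mixing also differ from the working recipe.

Copy the whole recipe before varying it. Dilute CA to 200 µM in a final mixture of 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, and incubate for one hour at 37 °C. Expect cones and tubes with some spheres.

Results differ between labs, so check your own protein. Split one batch into 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, keeping the rest of the recipe fixed. Follow absorbance at 350 nm, then confirm ordered particles by electron microscopy, because aggregates also scatter light. Particles only in glutamate support the switch. Particles in 3 M NaCl too mean that NaCl also works at a higher concentration, while similar speed and shapes in both 1 M salts make glutamate unnecessary. If nothing assembles, suspect the preparation or a recipe that doesn't transfer. Add a pH 6.0 glutamate reaction to see whether spheres increase.

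Don't assume that this carries over to other isolates, other lentiviruses or assembly inside virions.

NaCl still works for HIV-1 CA. In the same glutamate recipe at pH 7.0, HIV-1 CA forms mostly cones, whereas HIV-2 CA gives a wider mix of shapes. For HIV-2 CA in glutamate, pH 6 is fine when spheres are acceptable.

For HIV-2 cones and tubes, start with 1 M potassium glutamate at pH 7.0, and test NaCl alongside before ruling it out.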